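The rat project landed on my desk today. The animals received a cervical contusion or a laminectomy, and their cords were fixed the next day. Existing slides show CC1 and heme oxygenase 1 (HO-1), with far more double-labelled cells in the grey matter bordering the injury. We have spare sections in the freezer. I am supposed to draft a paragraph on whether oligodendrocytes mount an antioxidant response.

Before I draft anything, I need to know what those cells are. In mice, grey matter neurons close to a contusion can stain with CC1 by 24 hours, although the antibody remains usable in sham grey matter and injured white matter. Support for that is slim, and it is not established for rats, so I have to look for it in our material. Tidy laminectomy slides and blank IgG controls will not rule out a change caused by injury.

The arithmetic shows why it matters. The HO-1-positive rate among CC1 cells is f × N + (1 − f) × O, with f the fraction that are neurons, N their positive rate, and O the rate in true oligodendrocytes. HO-1-rich neurons joining the pool could produce the whole increase while O stays flat.

I will start by splitting grey from white matter and choosing spare sections at equal distances from the epicenter. I will stain CC1, HO-1, NeuN and SOX10 together, then compare CC1 and NeuN overlap cell by cell in injured and control rats to estimate f. Damaged neurons may lose NeuN, so I will also flag big cells with big, pale nuclei. A missing NeuN signal does not make a cell glial.

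The deciding requirement is a SOX10-positive nucleus inside each CC1-positive grey matter cell that I call an oligodendrocyte. I will recalculate HO-1 positivity for each rat, once for those cells and once for neurons. If the increase holds in confirmed oligodendrocytes, I can write that they respond. White matter provides a useful separate test, though it cannot settle the identity of cells in the horns.

If the paragraph is due first, it will say that HO-1 appears in unidentified grey matter cells that could be neurons. I will not even write "consistent with oligodendrocytes", and any claim resting on CC1 alone will cover white matter only.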